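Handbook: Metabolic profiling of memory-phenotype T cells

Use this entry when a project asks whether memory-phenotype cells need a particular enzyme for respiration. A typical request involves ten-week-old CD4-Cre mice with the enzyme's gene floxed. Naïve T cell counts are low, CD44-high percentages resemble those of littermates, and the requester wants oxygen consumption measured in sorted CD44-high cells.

1. Genotype the cells before booking the analyzer. Sort naïve, CD62L−CD44+ and CD62L+CD44+ fractions of both CD4 and CD8 cells at the assay age, and test each by PCR for floxed and deleted alleles. Rare cells that escaped Cre can refill a depleted compartment, even in young animals with ordinary CD44-high percentages. Their respiration could make an essential enzyme look dispensable.

2. Quantify mixed fractions by qPCR, because band brightness is unreliable. Calculate r = 2^(−ΔΔCt) for the floxed exon, normalized to an unaffected locus and Cre-negative floxed cells. The share of cells retaining a copy is r for hemizygous genes, and r to min(2r, 1) for two floxed alleles.

3. Subtract that share from your counts, since totals conceal mutant loss.

4. Profile only subsets with confirmed deletion, because intact cells pull bulk readings toward wild type. A deleted naïve fraction does not certify its CD44-high neighbors.

5. Record an undeleted population as compensatory outgrowth following mutant loss. It shows that mutants persist or compete poorly, and gives no information about mutant memory cells.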